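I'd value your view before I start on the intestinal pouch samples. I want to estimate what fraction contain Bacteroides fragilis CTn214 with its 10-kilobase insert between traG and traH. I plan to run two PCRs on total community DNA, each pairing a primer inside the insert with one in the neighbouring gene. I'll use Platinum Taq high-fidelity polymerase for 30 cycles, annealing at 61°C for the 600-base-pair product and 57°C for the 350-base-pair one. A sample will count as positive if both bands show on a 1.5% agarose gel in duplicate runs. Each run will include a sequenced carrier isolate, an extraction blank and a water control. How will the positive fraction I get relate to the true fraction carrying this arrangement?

Each band reports that an insert sequence sits close to its neighbouring gene on some template in the tube. Ordinary traG and traH genes, or the insert located elsewhere, would supply only one primer site per molecule and should give no product.

Community DNA does offer many opportunities for mispriming, and your blanks don't test that background. However, a false positive needs two unrelated products, near 600 and 350 base pairs, reproducibly in the same sample. With reasonably specific primers, that should be rare. Sequencing both products from a few positives would confirm it.

A related concern is that CTn214 is mobile, so authentic junctions could come from another Bacteroides species. That still counts as carrying the arrangement, although you would need isolates or long reads to assign its host or show that the whole insert is intact.

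Missed carriers are more plausible. As a rough estimate, 10 ng of bacterial DNA contains two million genomes, and a clear band after 30 cycles needs hundreds to thousands of starting copies. You should therefore detect carriers making up roughly 0.01 to 0.1% of the community, with poorer sensitivity if human DNA or inhibitors are abundant. Your pure isolate won't reveal that loss, but spiking a little into some negatives would.

I would go ahead. Your positive fraction should approximate the true fraction carrying this arrangement at appreciable abundance, and err low for carriage at any level. Report it as the prevalence of both junctions above your detection limit.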